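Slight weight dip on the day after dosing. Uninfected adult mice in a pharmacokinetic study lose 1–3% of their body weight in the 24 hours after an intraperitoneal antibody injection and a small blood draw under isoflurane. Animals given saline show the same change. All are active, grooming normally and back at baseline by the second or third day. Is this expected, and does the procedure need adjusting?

Yes, this is expected, and the procedure does not need adjusting. A 1–3% loss is about 0.25–0.75 g in a 25 g mouse, similar to normal daily fluctuation. Handling, isoflurane and blood sampling briefly reduce eating and drinking. The matching dip with saline points to the procedure, and the normal behavior and prompt recovery show that it is well tolerated.

Record it as a transient procedural effect and carry on. Weigh at the same time each day, keep anesthesia brief, and provide warmth until the animals are moving normally. With serial sampling, keep a running total of blood removed. Common limits are about 10% of blood volume in a single draw, roughly 0.17 mL for a 25 g mouse, with cumulative limits and recovery periods set by the approved protocol. If later time points are closely spaced, offer moistened chow to all groups and consider tail microsamples of 10–20 µL without anesthesia, which are usually enough for an antibody ELISA.

A closer look and a word with the veterinarian would be warranted if loss exceeds about 5%, continues beyond 48 hours, becomes greater in the antibody group, or comes with hunching or a swollen abdomen.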